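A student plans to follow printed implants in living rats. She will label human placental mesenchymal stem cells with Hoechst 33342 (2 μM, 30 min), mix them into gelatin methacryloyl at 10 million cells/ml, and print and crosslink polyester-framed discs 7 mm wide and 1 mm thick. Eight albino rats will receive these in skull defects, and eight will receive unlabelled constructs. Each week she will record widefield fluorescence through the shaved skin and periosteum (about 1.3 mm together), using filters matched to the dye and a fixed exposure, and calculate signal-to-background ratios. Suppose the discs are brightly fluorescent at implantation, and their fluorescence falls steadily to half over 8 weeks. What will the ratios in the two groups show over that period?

Both groups will show similar, roughly flat ratios near 1, and the twofold decline will not be measurable.

The problem is getting light through the overlying tissue. Hoechst is excited near 350 nm and emits near 460 nm. Skin strongly scatters and absorbs ultraviolet light, so very little will cross 1.3 mm, and the returning blue light is attenuated again. Meanwhile, collagen and NADH near the surface fluoresce at these same wavelengths, swamping what remains. Albino skin lacks melanin but retains these other obstacles, and longer exposures would raise the background too.

To follow the implants, she should use a near-infrared label, or else image Hoechst in explanted discs.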